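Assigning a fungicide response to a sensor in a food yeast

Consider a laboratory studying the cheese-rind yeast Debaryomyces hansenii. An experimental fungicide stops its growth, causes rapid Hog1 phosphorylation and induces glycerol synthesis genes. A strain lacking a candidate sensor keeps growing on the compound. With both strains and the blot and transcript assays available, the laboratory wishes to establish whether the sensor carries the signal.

Begin by measuring the wild-type IC90, the concentration that inhibits growth by 90%. Expose both strains to vehicle and approximately 1, 10 and 100 times this value, and measure each response above its own baseline. Assess the sensor's role at the lowest exposures that clearly activate wild type, stating the range. One strong treatment can mislead because surplus compound may enter the pathway elsewhere, producing a partial signal even in resistant cells. No universal multiple marks the onset of this effect, so it must be located for each organism and set of culture conditions.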